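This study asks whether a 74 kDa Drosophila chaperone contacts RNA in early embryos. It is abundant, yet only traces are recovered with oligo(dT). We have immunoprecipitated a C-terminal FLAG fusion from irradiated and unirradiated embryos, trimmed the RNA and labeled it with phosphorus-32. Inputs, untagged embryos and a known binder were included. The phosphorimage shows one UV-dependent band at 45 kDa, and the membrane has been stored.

The label runs well below the full-length chaperone, which makes a fragment produced in the lysate a serious possibility. Calling it a contaminant could discard real binding, while calling it an embryonic isoform would be premature.

We will first probe the stored membrane for FLAG at several exposures and align all bands with the phosphorimage. A match counts only if untagged embryos lack both signals. Every species will receive its own score, calculated as (radioactivity minus background) divided by its unsaturated FLAG intensity.

The deciding tests concern cleavage. Finding the 45 kDa form without UV will not establish that embryos contained it, because those samples were also homogenized. We will therefore incubate lysate for increasing times, vary protease inhibitors and move FLAG to the N terminus. Growth with time or suppression by inhibitors will indicate cutting after lysis. Loss upon moving the tag will support a truncated form without showing when it arose.

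We will claim a binding subpopulation only if lysate cleavage is excluded. Unlabeled full-length protein will be recorded as unresolved, since its RNA might be poorly accessible to the kinase.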